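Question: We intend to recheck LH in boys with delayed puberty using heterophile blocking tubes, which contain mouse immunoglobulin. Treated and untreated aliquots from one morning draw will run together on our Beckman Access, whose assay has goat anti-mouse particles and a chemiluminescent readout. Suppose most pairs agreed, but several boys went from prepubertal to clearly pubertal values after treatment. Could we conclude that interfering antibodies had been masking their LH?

Best answer: Pulsatile secretion would usually be the first objection, but both aliquots come from the same draw, so it can't explain the difference.

The harder problem is that your inference needs the treatment to do only one thing. When a substance added to remove interference can itself bind the test reagents, a change after adding it has two possible sources: something was taken away, or something new was introduced.

You would be putting mouse immunoglobulin into an assay whose particles are designed to hold it. That is the likely, though unconfirmed, reason that these tubes produce false increases in Beckman LH. The known pattern is just the one you describe, with most samples nearly unchanged and a substantial minority leaping 2- to 40-fold. The pairs that agree therefore don't vouch for the others, and you could declare puberty under way in a boy who needs further investigation.

So no, you couldn't conclude that. Measure both aliquots on a Roche Cobas, where this treatment has little effect, and establish the normal offset between instruments from untreated pairs. Beckman may run about 20% lower, but use your own figure. If both Roche values match the untreated Beckman result and only the treated Beckman value is high, attribute the rise to the tube and don't report it as the boy's LH. If the untreated results disagree well beyond the offset, pursue that whatever blocking shows, and ask the manufacturer about blockers for interference against goat antibodies or the alkaline phosphatase label.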